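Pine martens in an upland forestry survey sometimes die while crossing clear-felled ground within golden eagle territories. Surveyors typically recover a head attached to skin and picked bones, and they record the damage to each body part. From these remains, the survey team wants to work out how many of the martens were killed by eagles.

A carcass records three events. The strike leaves punctures that bleed. The defense may leave feathers in the victim's mouth. Feeding then removes flesh and adds damage, including ribs severed by eagles, whatever caused the death.

If K kills are recovered and a fraction s retain recognizable wounds, counting wounds gives about sK. Because s can fall within hours, that count runs low. Closed jaws shelter their contents, so if a fraction f of the remainder hold feathers, opening mouths adds about f(1 − s)K cases.

It follows that the mouth comes first, before handling disturbs it. Record jaw closure, photograph and collect feathers, and have them identified, since martens eat birds. Next, swab wounds for DNA and skin the neck and shoulders, however sound the skull looks. Count hemorrhagic talon wounds as kills, eagle feathers in the mouth without contrary evidence as probable, and feeding alone as undetermined.

Neither fraction is known, so K cannot be calculated. Report counts with and without probable cases. The reasoning extends sparse Arctic fox evidence, so test it against tracks or footage.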